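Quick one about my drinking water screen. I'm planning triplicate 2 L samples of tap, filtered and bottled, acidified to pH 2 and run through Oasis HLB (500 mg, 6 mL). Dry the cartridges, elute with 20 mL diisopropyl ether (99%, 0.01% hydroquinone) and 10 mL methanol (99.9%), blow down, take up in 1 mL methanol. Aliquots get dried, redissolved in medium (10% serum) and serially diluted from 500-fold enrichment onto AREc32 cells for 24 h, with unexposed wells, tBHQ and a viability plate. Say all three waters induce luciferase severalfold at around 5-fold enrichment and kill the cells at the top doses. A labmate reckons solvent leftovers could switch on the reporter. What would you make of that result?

The ether and methanol will evaporate, but the ether's hydroquinone stabilizer will largely stay behind. Twenty mL of ether weighs about 14.5 g, so 0.01% leaves roughly 1.5 mg, or 13 µmol, per extract. Barring losses, that's around 30 µM at 5-fold enrichment and 3 mM at 500-fold. Hydroquinone oxidizes to benzoquinone, a strong Nrf2 activator, so those levels could explain both the induction and the killing in all three waters. None of your controls would reveal this.

Your labmate is probably right, and the result couldn't be attributed to the water. Switch to a solvent without phenolic stabilizers, such as ethyl acetate, and take an ultrapure water blank through the whole procedure.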